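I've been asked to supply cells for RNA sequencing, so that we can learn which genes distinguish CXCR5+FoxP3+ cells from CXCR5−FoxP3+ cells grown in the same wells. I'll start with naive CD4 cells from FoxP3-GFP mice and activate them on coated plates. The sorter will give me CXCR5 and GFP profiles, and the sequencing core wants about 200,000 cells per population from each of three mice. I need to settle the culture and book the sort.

Double-positives arise when naive cells meet TGF-β as they are activated, with their own IL-2 supporting FoxP3. My libraries depend on preserving that balance. Topping up IL-2 to grow more cells would suppress the CXCR5 I'm sorting on. Reaching for IL-6 and IL-21 would leave both FoxP3+ gates almost empty by day 3.5, and sorting sooner would catch cells whose phenotype doesn't last.

So I'll add only 5 ng/mL TGF-β and antibodies against IFN-γ and IL-4, initially 10 µg/mL each, all at time zero. About two cells in five should acquire both markers.

For numbers, I'll multiply wells, keeping 4×10⁴ cells per 200 µL in flat-bottom 96-well plates coated with 2 µg/mL each of anti-CD3 and anti-CD28. One well gets no TGF-β, for gating.

It's unresolved whether TGF-β raises CXCR5 directly or partly by weakening IL-2 signalling, and my gene list alone won't decide that. I'm booking the sorter for day 3.5 and keeping TGF-β in the medium until harvest.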